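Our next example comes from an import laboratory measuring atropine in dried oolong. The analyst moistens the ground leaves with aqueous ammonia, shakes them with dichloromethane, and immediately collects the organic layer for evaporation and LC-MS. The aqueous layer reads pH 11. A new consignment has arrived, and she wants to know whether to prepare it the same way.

When does wetting tea cost us alkaloid signal? It happens in citrate-buffered QuEChERS, near pH 5, probably because the charged base remains in water that we throw away. There we would start with acetonitrile alone. But her aqueous layer is at pH 11. Put that and atropine's pKa of 9.8 into 1/(1 + 10^(pKa − pH)), and roughly 94% is uncharged, ready to enter the organic solvent. She should moisten and extract as usual, with her routine recovery controls, working promptly because atropine gradually hydrolyzes in alkali.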